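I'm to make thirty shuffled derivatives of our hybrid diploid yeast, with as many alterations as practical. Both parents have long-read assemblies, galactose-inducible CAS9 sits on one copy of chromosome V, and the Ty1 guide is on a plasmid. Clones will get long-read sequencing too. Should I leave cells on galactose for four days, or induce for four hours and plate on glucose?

Mapping breakpoints in repeats is the obvious worry, but long reads and parental assemblies should cover that.

What bothers me is asking cells to multiply for days under continuing injury. Whichever ones find a way out will supply my colonies. Library yeast knockouts can withstand stress that kills newly made ones, probably because compensating mutants took over during propagation.

My cells need only lose one CAS9 copy. Most four-day survivors will have done so, and I'd be crediting them with cutting they never experienced. Would they be blank, then? Selection alone might suggest so, but they are known to carry about three alterations each, leaving aneuploidy aside. Probably the breaks themselves eliminate CAS9, after making a few other changes.

Four hours also gives about three, and leaves over 75% alive. Four days would mean plating roughly a thousand times more cells for no real gain. I'll use the pulse, remove the guide plasmid and sequence a pilot batch. I'll also genotype CAS9, keep any negatives, and list the event that removed it separately.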